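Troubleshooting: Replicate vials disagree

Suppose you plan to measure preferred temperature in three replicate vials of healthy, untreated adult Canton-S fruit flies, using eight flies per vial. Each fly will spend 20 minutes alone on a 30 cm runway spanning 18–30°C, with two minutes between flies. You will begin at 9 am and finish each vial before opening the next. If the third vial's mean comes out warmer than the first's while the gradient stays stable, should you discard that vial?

Keep the vial and change the schedule. Canton-S flies choose warmer temperatures as the day wears on, and the third vial would start about six hours after the first. This order cannot distinguish a vial difference from the daily rise.

Shorten each trial to three minutes, which in lone Canton-S adults on a 30 cm gradient yields much the same average as 10–20 minutes. All 24 flies then fit into two hours. Repeat the measurement between 2:30 and 4:30 pm, taking one fly from each vial in rotation, and compare the vials using those readings.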